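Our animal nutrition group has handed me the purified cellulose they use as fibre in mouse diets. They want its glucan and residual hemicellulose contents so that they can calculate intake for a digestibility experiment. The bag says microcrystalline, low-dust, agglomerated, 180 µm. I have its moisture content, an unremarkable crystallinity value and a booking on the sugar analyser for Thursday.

The word that matters is "agglomerated". Our normal hour in strong acid might leave some of these granules undissolved, and I would understate the glucan the mice eat. Crystallinity won't warn me of that.

I'll ball-mill and dry the powder, then swell triplicate 5 mg portions in 50 µL of 72% sulfuric acid for four hours at room temperature. Each then gets 1.45 mL of water and an hour at 121 °C beside recovery standards. After spinning, I'll look for pellets.

Four hours isn't well established, and this product may not need it, so I'll include one-hour portions and an easily digested cellulose. Extra glucose with flat xylose and mannose would favour the long swell. I don't expect xylose to fall, but that would mean degradation.

The recovery-corrected anhydro sugars must be compared with the dry mass I weighed. If several percent is still missing, I'll say so and check lignin and extractives. Should the group later send hemicellulose-rich bran, that will need its own validation.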